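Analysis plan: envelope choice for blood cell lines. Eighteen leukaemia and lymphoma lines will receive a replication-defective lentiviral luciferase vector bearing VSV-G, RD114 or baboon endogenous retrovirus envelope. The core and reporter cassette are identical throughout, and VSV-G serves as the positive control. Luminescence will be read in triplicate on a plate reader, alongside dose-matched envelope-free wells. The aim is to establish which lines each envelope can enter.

A line will be evaluable if any envelope reproducibly exceeds its background, since that demonstrates a functioning core and reporter. VSV-G failure alone will not trigger exclusion, because it may affect only that entry route. Lines without any signal will be listed as unresolved.

Background-subtracted luminescence per stock volume, within the linear range, will be compared with that stock's value on a fixed susceptible line at equal cell numbers. Dividing by VSV-G would inflate scores wherever it enters poorly. Because this reasoning is extrapolated from limited VSV evidence, receptor knockdown will verify lone positives.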